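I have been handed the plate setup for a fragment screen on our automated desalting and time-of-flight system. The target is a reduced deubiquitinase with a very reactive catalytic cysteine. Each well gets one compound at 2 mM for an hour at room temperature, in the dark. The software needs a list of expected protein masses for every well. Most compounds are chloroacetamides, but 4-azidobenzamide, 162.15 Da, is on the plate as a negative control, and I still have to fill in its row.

My instinct is to enter only the parent mass, since that well has no copper or alkyne. But a reactive thiol can attack a millimolar aryl azide within the hour, expelling nitrogen and forming a sulfenamide. So I need three entries: unchanged protein, the adduct at 162.15 − 28.01 = +134.14 Da, and sulfur loss at −32.06 Da. The search must therefore reach below the parent. Evidence for this is narrow, so I cannot predict abundances. I will add vehicle and thiol-blocked wells, where both extra peaks should be absent.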